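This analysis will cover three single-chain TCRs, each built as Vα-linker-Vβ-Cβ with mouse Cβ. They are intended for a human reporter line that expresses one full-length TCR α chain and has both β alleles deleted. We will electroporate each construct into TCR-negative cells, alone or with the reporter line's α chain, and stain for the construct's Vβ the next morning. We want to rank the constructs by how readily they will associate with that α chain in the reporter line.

We will rank the constructs directly by Vβ staining with α, after subtracting staining for each construct alone. An assay with a lone α can overstate mispairing when the intended host also makes β, because full-length human β can outcompete this kind of construct for human α. Our reporter line makes no β, so the planned assay already models the conditions the constructs will meet. Adding β could hide pairing that matters in this host. We will therefore run the assay as designed and favor the construct with the least α-dependent staining.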